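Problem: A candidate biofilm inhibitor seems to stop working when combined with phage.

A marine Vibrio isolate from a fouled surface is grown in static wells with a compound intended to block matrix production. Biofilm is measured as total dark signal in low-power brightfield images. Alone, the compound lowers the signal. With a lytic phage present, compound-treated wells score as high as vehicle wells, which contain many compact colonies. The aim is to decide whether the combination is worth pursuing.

Most people first raise the threshold or delete small specks as debris. Neither reliably helps if the extra signal comes from large aggregates, which cells lacking matrix can form after lysis. An effective inhibitor could thus produce objects that conceal its own effect. Evidence for such aggregation is limited to mutants in one phage and host pairing, so test this explanation directly.

Grow a derivative lacking essential matrix synthesis genes, with and without phage, for the full assay. Blanks and uninfected wells cannot replace it. Segment its images with your usual fixed settings, and compare its objects with mature colonies in infected vehicle wells.

If the null strain's objects are distinctly bigger, exclude everything above an area that separates the two, in all treatments. Recalculate biomass as summed inverted intensity in the surviving mask, and list aggregates separately. Check in unused wells that the infected null falls close to zero without loss of real colonies, and try neighboring cutoffs.

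Confirm inhibition with a matrix stain. Rely on staining altogether if growth is confluent or the sizes overlap.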